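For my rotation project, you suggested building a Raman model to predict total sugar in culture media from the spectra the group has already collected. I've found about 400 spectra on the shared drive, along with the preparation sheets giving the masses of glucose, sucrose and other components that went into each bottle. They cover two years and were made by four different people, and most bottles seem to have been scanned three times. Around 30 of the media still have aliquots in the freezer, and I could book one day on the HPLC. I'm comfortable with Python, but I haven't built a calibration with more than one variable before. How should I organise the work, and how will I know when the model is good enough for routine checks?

Start with a table linking each spectrum to its bottle, date, operator and total sugar in g/L from the sheets. Check each sugar's mass against the usual recipe, since one decimal slip can dominate RMSE. Correct only verifiable mistakes, and report scores against both original and corrected values. Plot everything to catch bad scans, crop to roughly 400 to 1,500 cm⁻¹, and correct the baselines.

Fit partial least squares regression in scikit-learn, choosing about 2 to 10 components with GroupKFold. Keep each bottle's scans together, or accuracy will look falsely good. Reserve the newest 20% of bottles for testing, and check residuals by operator and date.

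Agree a tolerance with the group beforehand. For checks within 2 g/L, aim for test RMSE below 1 g/L with little bias.

Use the HPLC day afterwards to check the sheets, covering the concentration range and badly predicted bottles. Include fructose, since sucrose can hydrolyse. Finally, confirm on fresh media.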